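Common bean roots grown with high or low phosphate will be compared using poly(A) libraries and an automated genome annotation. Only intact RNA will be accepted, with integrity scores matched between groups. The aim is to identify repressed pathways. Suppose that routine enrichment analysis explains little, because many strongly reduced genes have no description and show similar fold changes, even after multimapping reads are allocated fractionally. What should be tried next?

Model answer: Degradation is the first explanation many would offer, but the matched, intact RNA makes it unlikely. More telling is that many unidentified entries move by the same amount. Entries that sample a single pool all report that pool's size, so an apparent family of responses may be one quantity measured repeatedly. Dividing ambiguous reads among them leaves the difference between groups in place.

The pool to suspect is residual rRNA. In the related soybean, annotation Wm82.a2 presents dozens of ribosomal DNA segments as genes. They can pass standard expression filters in one direction and amount to a quarter or even a third of that list, possibly owing to unequal carryover. Whether this bean annotation does likewise needs checking. If it does, less rRNA in the low-phosphate libraries could be mistaken for a novel repressed pathway.

The next step is to compare the models with nuclear and organellar rRNA sequences, flagging at about 90% identity over 100 bases. Calculate each library's rRNA read fraction, f. If the suspicion is right, flagged models normalized to mRNA should shift by roughly the between-group ratio of f/(1−f). Count them separately, and make no claim that phosphate alters rRNA itself without an independent assay on unselected RNA. Then remove them, repeat normalization and testing, and rerun enrichment on the remaining genes.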